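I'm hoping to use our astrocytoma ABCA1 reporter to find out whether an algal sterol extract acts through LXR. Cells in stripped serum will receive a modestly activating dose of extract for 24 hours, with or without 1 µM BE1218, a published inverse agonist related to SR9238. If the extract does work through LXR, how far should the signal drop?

Your blocker's credentials are its name and its relatives. Yet near-identical ligands can leave a receptor active or inactive, probably by recruiting different partners, and a competitor with activity of its own substitutes that activity for whatever it displaces. Your signal might therefore barely drop, or even climb, and you would wrongly call the extract LXR-independent.

Expect it to approach BE1218's own level, probably above vehicle. Although the evidence is still thin, BE1218 partially activates this reporter, whereas GSK2033 and SR9238 suppress it despite the shared label and scaffold.

First titrate each candidate alone, up to 1 µM, against vehicle and T0901317, and select one that reads below vehicle. For support, check by TR-FRET that it recruits little SRC1 coactivator to LXRβ and opposes 3 µM 24-hydroxycholesterol there. Then use that compound to challenge the extract.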